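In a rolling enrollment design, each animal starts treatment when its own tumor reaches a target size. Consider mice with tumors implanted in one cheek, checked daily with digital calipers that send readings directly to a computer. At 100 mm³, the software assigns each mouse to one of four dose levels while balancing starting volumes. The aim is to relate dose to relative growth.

Electronic capture cannot change what the jaws enclose. At this size they may hold almost nothing but normal cheek, so even blinded, repeated readings can trigger enrollment without a tumor. Trigger entry from CT instead: subtract the mirrored healthy side, require a volume above the detection floor, and balance doses on that volume. Without imaging, replace rolling entry with randomization on a single predetermined day, and analyze later absolute size instead of relative growth. This fallback is untested and the evidence is limited, so check what both instruments report for tumor-free cheeks.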